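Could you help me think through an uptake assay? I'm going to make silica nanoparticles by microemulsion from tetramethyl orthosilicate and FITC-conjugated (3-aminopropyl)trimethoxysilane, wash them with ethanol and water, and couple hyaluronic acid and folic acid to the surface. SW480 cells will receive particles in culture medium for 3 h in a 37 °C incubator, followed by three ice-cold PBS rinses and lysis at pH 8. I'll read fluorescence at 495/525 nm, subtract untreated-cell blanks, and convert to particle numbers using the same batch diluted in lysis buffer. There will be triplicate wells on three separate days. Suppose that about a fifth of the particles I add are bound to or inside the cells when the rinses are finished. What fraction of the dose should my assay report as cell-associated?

The reported fraction depends on whether a particle recovered from the cells is as bright as a particle in your standards. Using the same batch cancels out the amount of dye per particle and any effect of the surface coating, while the untreated wells remove cellular autofluorescence.

One difference is that the sample particles spend 3 h in warm medium, so could their fluorescein fade? Fading is driven mainly by light, and an incubator is dark. The dye is also covalently anchored in the silica, with unbound dye washed away beforehand, and little chemical breakdown is expected over a few hours at 37 °C and near-neutral pH. To change your conclusion, a substantial share of the label would have to disappear in that time. Even a 5% loss would only move the result from 20% to 19%, which is probably within your well-to-well variation.

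Fluorescein does dim in acidic endosomes, but that is reversible. Lysis at pH 8 restores its fluorescence and puts samples and standards at the same pH. The cold rinses remove free particles, and the lysate contains both the surface-bound and the internalized ones, which together are what you mean by cell-associated.

Dividing the particle number in the whole lysate by the number added, your assay should report about 0.20, or roughly 20% of the dose.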